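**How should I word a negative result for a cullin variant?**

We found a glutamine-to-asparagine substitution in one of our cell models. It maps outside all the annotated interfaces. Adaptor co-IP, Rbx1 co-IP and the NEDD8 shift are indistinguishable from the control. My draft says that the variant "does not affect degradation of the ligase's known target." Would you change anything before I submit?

**Best answer:** Write "assembles normally" for now. Even conservative substitutions can pass those checks and still disrupt degradation, seemingly because the adaptor binds its target less well. How often is unknown, so add two experiments.

Immunoprecipitate the adaptor from vector, wild-type and variant transfections with expression matched, and compare target-to-adaptor ratios. Inhibit the proteasome briefly first, or target buildup may obscure a binding loss.

Then deplete the cullin and adaptor, one at a time, in your model and several normal lines. If confirmed depletion raises the target everywhere but your model, degradation there has probably already failed.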